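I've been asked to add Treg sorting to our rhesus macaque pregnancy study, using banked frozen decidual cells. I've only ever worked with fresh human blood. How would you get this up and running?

I'd establish the panel on rhesus PBMCs, then rehearse on one or two expendable decidual vials before touching study samples. First, arrange biosafety and sorter approval, because unfixed macaque material can carry B virus even after freezing. You'll need aerosol containment and an exposure plan.

Many human antibodies don't cross-react. Good starting clones are CD45 D058-1283, CD3 SP34-2, CD4 L200, CD25 M-A251 and CD127 HIL-7R-M21, checked against the NHP Reagent Resource. Add CD8, a viability dye and a CD14/CD20 dump channel, and put CD25 on PE. Titrate on frozen and thawed cells, and find out how the bank was digested, since enzymes can strip CD4 and CD25.

Thaw quickly at 37°C, dilute slowly into warm RPMI with 10% FBS and about 50 µg/mL DNase I, and spin at 300 to 400 g for ten minutes. Rest the cells for one to two hours, block Fc receptors, stain cold for 30 minutes and filter just before sorting. Expect much more debris, clumping and autofluorescence than in fresh blood.

Use a 100 µm nozzle and gate live CD45-positive singlets, then CD3-positive, CD4-positive cells, then the CD25-high, CD127-low population. Fluorescence-minus-one controls and a reference PBMC aliquot in each run will keep the gates consistent. Activated conventional cells can fall in this gate, so stain some pilot cells for FOXP3 with clone 206D or 259D. Look outside the gate too, since some human decidual Tregs express CD127. If you're missing many, test CD25-high CD26-low and compare purity and recovery, as its benefit is uncertain in humans and may not carry over to rhesus. Collect into lysis buffer for RNA or serum-rich medium for culture, and take conventional CD4s alongside.

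Let the pilot yield decide the downstream assay. A vial may give only hundreds to a few thousand Tregs, which suits low-input RNA sequencing but rarely a suppression assay. If CD25 separation is poor, test an overnight rest, bearing in mind that it alters expression. If numbers are too low, pool vials from the same animal, or sort total CD4s and identify Tregs by single-cell sequencing.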